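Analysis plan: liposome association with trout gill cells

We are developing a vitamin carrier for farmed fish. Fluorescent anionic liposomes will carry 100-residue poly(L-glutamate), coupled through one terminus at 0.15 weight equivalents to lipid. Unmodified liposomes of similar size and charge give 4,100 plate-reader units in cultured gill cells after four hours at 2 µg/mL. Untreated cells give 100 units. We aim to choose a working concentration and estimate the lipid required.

Measure the coated particles against bare ones in gill cells before fixing the dose. Similar size and charge do not justify reusing 2 µg/mL, because a coating can block the binding that bare liposomes already show. Dense end-grafted poly(L-glutamate) can remove about nine tenths of association, probably by holding cells off with a hydrated brush.

1. Confirm the attachment and loading. Our formulation is near the maximum, where suppression is expected. We will not add more polymer, since discs or micelles would form.

2. Make a provisional prediction. Expected signal is A + r(S − A), with autofluorescence A, bare signal S and relative association r. Taking r = 0.1 gives 100 + 0.1 × 4,000 = 500 units.

3. Reserve material. Below saturation, matching the bare signal needs about 1/r times the dose. We will budget for 20 µg/mL, with additional lipid for the pilot.

4. Run the pilot. Replicate wells will receive bare liposomes at 2 µg/mL or grafted liposomes at 2, 6, 20 and 40 µg/mL for four hours. Untreated cells and cell-free wells will be washed alongside them.

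5. Calculate r. We will subtract autofluorescence, correct for particle brightness and divide by dose. Using only the linear range, we will divide the grafted value by the bare value.

6. Select the concentration. We will interpolate the dose matching the corrected bare signal, accepting it only if viability and wash background remain satisfactory.

7. Change format if the signal plateaus too low. We will use bare liposomes or adsorb the polymer over poly(L-arginine), which can raise association roughly tenfold.

Both tenfold estimates derive from a single ovarian cancer line, and recovery at higher doses is an extrapolation. Any substitute polymer will need its own comparison, since anchored hyaluronan, for example, can increase uptake in CD44-rich liver cancer cells. We will report association, because this readout combines bound and internalised particles.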